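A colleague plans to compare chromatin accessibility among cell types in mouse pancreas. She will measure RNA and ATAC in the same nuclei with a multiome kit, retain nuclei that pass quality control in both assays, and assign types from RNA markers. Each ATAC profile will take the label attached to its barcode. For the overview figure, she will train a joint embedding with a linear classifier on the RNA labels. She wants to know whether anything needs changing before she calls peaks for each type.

The plan is sound. The one component that might give a reviewer pause is the classifier, so it is worth recalling when it causes trouble. If ATAC cells have unknown identities that must be inferred from a joint embedding, training that embedding on RNA labels usually yields no clear improvement. It makes GLUE less accurate, and it leaves around half of methods more certain about cells whose type is missing from the reference. For that job, the default is unsupervised integration followed by a nearest-neighbor vote.

Here, however, each ATAC profile comes from a nucleus whose RNA supplies its label. The barcode makes the connection, so no position in the embedding can alter an assignment. Nor can a population be present only on the ATAC side, since every retained nucleus has both measurements. Comparing loss weights would leave her peak sets exactly as they were.

Her caption should mention that the labels helped shape the picture. She should join the labels by barcode, draw the figure and call peaks as planned.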